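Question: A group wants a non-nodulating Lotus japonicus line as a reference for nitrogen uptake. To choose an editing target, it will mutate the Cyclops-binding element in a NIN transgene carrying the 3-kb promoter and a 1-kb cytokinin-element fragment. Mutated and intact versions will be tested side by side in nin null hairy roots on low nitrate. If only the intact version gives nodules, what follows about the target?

Model answer: Nitrate can suppress nodulation, but it is low here and the same for both versions.

The weakness is that a shortened regulatory region is standing in for a whole locus. When a construct is barely adequate, one further lesion can abolish a process that fuller sequence would sustain, possibly through additional binding sites or better spacing.

Here the 1-kb enhancer is marginal, so the result shows only that this construct needs the element. The group could spend months making a reference line that still nodulates.

With about 5 kb of enhancer, nodules form despite the mutation, although root hair infection threads are lost. The group should retest using the 472-bp core with roughly 2.4 kb of upstream and 2.2 kb of downstream sequence, counting uninfected nodules too. Any claim that the plant itself needs the element for nodules would also require testing the endogenous site.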